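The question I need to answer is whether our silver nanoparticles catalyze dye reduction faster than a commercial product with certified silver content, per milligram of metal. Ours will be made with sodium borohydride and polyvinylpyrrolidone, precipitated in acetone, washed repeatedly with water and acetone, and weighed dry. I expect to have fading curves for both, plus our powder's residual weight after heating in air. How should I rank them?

My ranking depends on the silver mass I divide by. Our route leaves sodium borate in silver powder, sometimes around a quarter of its crystalline weight, though that is too rough to correct with. Borate survives heating, so the residue only sets a maximum for silver, and using it would understate our activity. I will look for borate by X-ray diffraction and, whatever appears, measure the silver fraction by atomic absorption on a weighed sample digested in nitric acid. Then I will rank the catalysts by rate/(powder mass × silver fraction).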